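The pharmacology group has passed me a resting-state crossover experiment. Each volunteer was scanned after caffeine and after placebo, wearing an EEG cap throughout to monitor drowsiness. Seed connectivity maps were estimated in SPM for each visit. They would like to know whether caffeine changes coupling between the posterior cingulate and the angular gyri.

Normally I would average the existing maps within each gyrus, but that assumes its voxels are there. EEG hardware can dim cortex below SPM's masking cutoff, and one affected visit removes it from the group map. So I'll first examine every visit's mask and mean image. Where omitted cortex has signal, I'll rescale the normalised, smoothed volumes by G / M, the grand mean over that visit's mean, guarding against near-zero values. After refitting, I'll recheck coverage and, since this remedy is barely validated, test whether coupling follows the dimming.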